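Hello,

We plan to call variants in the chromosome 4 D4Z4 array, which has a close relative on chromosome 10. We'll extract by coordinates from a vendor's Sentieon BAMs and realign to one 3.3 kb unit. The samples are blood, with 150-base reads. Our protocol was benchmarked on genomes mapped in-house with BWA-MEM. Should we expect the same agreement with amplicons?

Reply:

Your coordinates will select whatever somebody else's software put there. Where two origins are barely distinguishable, small differences in assignment rules move data between them, and working on one side afterwards cannot restore the division.

You could lose chromosome 4 reads and gain chromosome 10 reads, missing real variants and crediting others to the wrong array. Agreement may well be worse. I'm extrapolating from LPA KIV-2, so I can't say by how much.

A supposedly equivalent aligner doesn't inherit your benchmark, and single-unit realignment won't remove its influence. Group each whole BAM by read name, convert to paired FASTQ, and remap genome-wide with your benchmarked version, options and reference before extraction. Comparing calls from both routes in a subset should show whether the vendor's files are usable directly.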